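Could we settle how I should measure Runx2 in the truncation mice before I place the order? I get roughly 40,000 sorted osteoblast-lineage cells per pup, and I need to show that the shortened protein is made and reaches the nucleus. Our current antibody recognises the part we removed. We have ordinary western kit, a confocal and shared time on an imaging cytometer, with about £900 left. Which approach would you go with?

I'd buy one antibody against a retained part of Runx2 and use it for both confocal staining and a small western. Imaging shows nuclear entry with very few cells, while the western confirms that the protein is the shortened form. Choose a knockout-validated monoclonal supported for both applications, and confirm its epitope with the supplier before ordering. Allow roughly £350 to £450, leaving enough for secondaries and slides.

For imaging, settle about 5,000 cells per spot on coated slides, fix in 4% formaldehyde for 10 minutes, permeabilise in 0.2% Triton and counterstain with DAPI. Measure nuclear to cytoplasmic intensity in about 100 cells from each of at least three pups per genotype. Include wild-type littermates, a secondary-only control and Runx2-negative cells. Use homozygotes if possible, since the antibody will also see full-length protein in hets.

Lyse the remaining cells directly in about 20 microlitres of sample buffer and run them in one narrow lane beside equal numbers of wild-type cells. Pilot this on wild type, and pool two or three pups if the band is faint. Your old antibody should detect only the wild-type protein.

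If material is still limiting, use whole calvarial lysate to establish size. I'd skip fractionation at these numbers, and use the imaging cytometer only if you need to resolve a subpopulation, since it loses more cells.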